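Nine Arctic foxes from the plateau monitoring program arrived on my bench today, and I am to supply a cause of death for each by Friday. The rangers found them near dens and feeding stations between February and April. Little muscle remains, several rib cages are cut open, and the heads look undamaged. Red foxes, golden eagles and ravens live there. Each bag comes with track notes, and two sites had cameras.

My instinct is to look for wounds that bled, but most of the tissue that would show them is gone. Eagles and corvids can strip a fox in a few hours, so that test alone would tend to undercount eagle kills. What could outlast the meal? A fox that bit its attacker might still have feathers between its jaws.

So the mouth comes first, before I reposition or skin any head. I'll write down whether the jaws are closed, since material behind closed jaws is less likely to have arrived after death. Then I'll go over the teeth, cheeks, tongue and back of the throat. Any feather gets photographed where it lies, removed with clean forceps and stored dry, away from feathers collected nearby. I'll keep foreign hair too, though its value is untested.

Next I'll sample wound margins for DNA, and only then skin the head, neck and forequarters. The back of the neck and the shoulders deserve the most time, including the inner face of loose skin. I want punctures surrounded by hemorrhage. Paired canine marks with crushing would point to a mammal.

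I'll inspect the skulls, remembering that an eagle can kill an Arctic fox without puncturing one. I'll also check those cut ribs for tooth marks, because feeding eagles can sever ribs. Either way, ribs and clean bones show only who ate.

The feathers go to a specialist or for DNA identification, since a ptarmigan dinner or a scavenging raven could explain them. Friday's answers may have to be provisional.

I'll enter eagle predation for talon wounds with hemorrhage, probable eagle predation for eagle feathers inside the mouth with nothing indicating another killer, and undetermined for feeding signs alone. An empty mouth rules nothing out. Good fat argues against starvation without proving predation.

These signs rest on little evidence, and their error rates are unknown. I'll compare each call with tracks, signs of struggle and camera images, then present totals both including and excluding the probable cases.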